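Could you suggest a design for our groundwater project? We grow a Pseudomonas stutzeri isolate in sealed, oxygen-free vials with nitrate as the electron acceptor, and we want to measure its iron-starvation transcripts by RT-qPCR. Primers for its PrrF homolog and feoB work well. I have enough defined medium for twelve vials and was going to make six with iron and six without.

Keep iron in all twelve and try restricting it with calprotectin, a protein that binds Fe(II). In nitrate-respiring P. aeruginosa, leaving iron out almost stops growth yet hardly induces starvation transcripts, whereas calprotectin allows growth and strong induction. Findings differ between labs, and yours is another species, so make this run a pilot.

Supply 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM each of copper and nickel, and the 1 mM calcium needed for tight binding. Give four vials each 0, 10, or 20 µM calprotectin heterodimer, matching buffer volumes. Use purged, acid-washed glass, and start metal-replete cells at OD600 0.05. Sample during growth at your usual temperature.

Choose the smallest dose that raises PrrF while colony counts still climb, and confirm that feoB rises too. A thin, iron-poor culture is not in itself evidence of a response. Check nirS against an aerobic culture, and follow zinc and manganese uptake genes, since the protein withholds other metals as well.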